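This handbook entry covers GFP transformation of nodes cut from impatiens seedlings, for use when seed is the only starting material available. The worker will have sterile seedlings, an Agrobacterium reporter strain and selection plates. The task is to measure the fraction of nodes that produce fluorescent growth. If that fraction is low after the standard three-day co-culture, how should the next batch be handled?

Seedling nodes can rot within days of inoculation. Impatiens walleriana bud clusters need six or seven days for roughly 30% to express GFP, and show none after one or two, but that benefit isn't established for nodes.

1. Inspect the nodes first, because damp paper may not protect them.
2. If they stay healthy, split one small inoculated batch between three and six days on identical damp paper, since three alone could hide a response.
3. Four weeks after inoculation, compare living fluorescent growth per starting node, counting overgrowth and drying as failures so that losses matter.
4. Choose the duration from that comparison.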